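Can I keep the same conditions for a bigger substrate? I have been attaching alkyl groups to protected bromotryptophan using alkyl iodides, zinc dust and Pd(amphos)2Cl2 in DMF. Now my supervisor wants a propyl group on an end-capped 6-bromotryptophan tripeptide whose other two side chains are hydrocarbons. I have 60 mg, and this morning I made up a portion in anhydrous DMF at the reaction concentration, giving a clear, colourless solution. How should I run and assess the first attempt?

Best answer: Yes, stay with neat DMF. The solvent becomes a concern in these Negishi couplings when a hydrophobic peptide dissolves poorly, because such reactions tend to stall and lose bromine. That calls for 3:2 to 3:1 DMF/DMSO. Your tripeptide is already dissolved at working concentration, so you have no reason to switch.

Activate the zinc for about four minutes in 2% aqueous HCl, then rinse it quickly with water, ethanol, acetone and dry ether. Vacuum-dry it at 100 °C for an hour, keep it under argon, and redry it for 30 minutes before use. Degas your peptide solution with argon for half an hour.

Put 4.4 equivalents of zinc and 10 mol% catalyst under argon. Add DMF, four equivalents of propyl iodide and finally the peptide. Purge for five minutes, seal, and stir hard at 40 °C for 24–48 hours.

By LC-MS at 220 nm, measure product, bromide and debrominated peptide separately, aiming for 80–90% product and under 10% debromination. Centrifuge the cooled mixture, purify by reversed-phase HPLC and confirm purity by NMR.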